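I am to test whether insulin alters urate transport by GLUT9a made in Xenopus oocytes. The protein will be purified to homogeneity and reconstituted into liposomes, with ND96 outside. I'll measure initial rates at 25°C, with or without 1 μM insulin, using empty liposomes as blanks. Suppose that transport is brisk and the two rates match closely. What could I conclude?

A negative hormone result in a standard saline makes me pause, since a bath can quieten the cellular machinery that carries the message. In intact oocytes, the 2 mM K⁺ of ND96 can conceal a large insulin effect on this very transporter, probably by curbing signalling from the native receptor.

For that to happen, though, there must be a receptor-driven response to conceal. Purification leaves the receptor and its kinases behind. My vesicles can only report insulin acting directly on the transporter or its membrane, so I'll keep ND96.

Matching rates would mean that 1 μM insulin has no detectable direct effect on GLUT9a under these conditions. I'll subtract the blanks, give the confidence interval for the difference, and word the conclusion as one about the isolated protein.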